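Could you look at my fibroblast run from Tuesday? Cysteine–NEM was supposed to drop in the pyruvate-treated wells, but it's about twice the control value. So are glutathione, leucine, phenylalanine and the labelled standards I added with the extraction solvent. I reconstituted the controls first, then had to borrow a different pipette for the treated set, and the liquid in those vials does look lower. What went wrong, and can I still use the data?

The treated samples were almost certainly reconstituted in about half the intended volume. Pyruvate can't double standards added at extraction, and the low liquid level fits. The data should be usable, because those standards were concentrated by the same factor.

1. Recalculate each analyte as a ratio to its labelled standard, then apply your usual cell or protein normalisation. Without a matching label, use the closest standard and treat the result as less certain.
2. Check that the larger peaks remain in the linear range, and dilute and reinject any that don't.
3. Test the borrowed pipette at the same setting by weighing water (100 µL weighs 100 mg).

Expect little change in cysteine after correction. Free cysteine could still have dropped, because NEM also captures cysteine reversibly bound to pyruvate, so report it as total available cysteine. To test the drop, extract new wells without NEM and look for more of the pyruvate adduct (2MTDC) and less of cysteine's stable triose phosphate conjugates (1DC and 3GC). These surrogates are unproven in fibroblasts, so check that they track medium cystine and that triose phosphates hold steady.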